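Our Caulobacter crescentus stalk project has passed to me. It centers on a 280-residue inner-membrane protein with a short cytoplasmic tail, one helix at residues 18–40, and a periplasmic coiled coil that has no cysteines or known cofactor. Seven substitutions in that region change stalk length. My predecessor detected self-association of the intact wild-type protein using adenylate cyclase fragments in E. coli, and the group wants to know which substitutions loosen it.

The decision that matters is where the fusions will sit. I want them in the reporter strain's cytoplasm, so I'll clone residues 41–280 with neither an anchor nor an export signal. That retains the whole periplasmic region, including the start of the coiled coil, which could be the contact surface.

The inherited construct was sensible for detecting association, but it could make all seven mutants look normal. Bridging by host proteins seems less likely with a foreign protein, yet confinement to a membrane might still saturate the reporter. Both mechanisms are conjectures.

Nothing suggests that this domain needs periplasmic disulfides or cofactors to fold. If the transmembrane helix turns out to drive association, or the free wild-type domain gives no signal, I'll move straight to full-length crosslinking.

Here is my order of work.

1. I'll fuse T18 and T25 to the domain's N-terminus, with each substitution in both partners.
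2. I'll establish that wild type is clearly blue against empty vectors, starting with overnight spots at 30°C on 100 µM IPTG and 40 µg/mL X-gal. Then I'll plate the mutants alongside it.
3. I'll run intact fusions for comparison, without letting their color cancel a defect in the free domain.
4. I'll immunoblot the negatives to exclude protein loss.
5. I'll crosslink full-length versions of pale and blue mutants in Caulobacter, since this strategy is not established across proteins. Each will have a single interface cysteine, within about 8 Å of its counterpart, in an otherwise cysteine-free protein. A distant site will be the negative control, and the original stalk phenotypes must persist. Cells will get 200 µM bismaleimidoethane for 15 minutes on ice before I quench and compare dimer bands with wild type.

Fainter bands may reflect either separation or a changed conformation. I'll assess activity separately, because looser association doesn't tell me whether it rises or falls.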